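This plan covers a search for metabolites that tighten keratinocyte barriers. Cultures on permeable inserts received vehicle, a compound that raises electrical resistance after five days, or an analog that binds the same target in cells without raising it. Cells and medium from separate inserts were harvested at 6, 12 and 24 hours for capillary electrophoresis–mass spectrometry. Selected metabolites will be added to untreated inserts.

A secreted metabolite can become scarcer inside cells yet stay too dilute outside for automatic detection. We will accordingly carry forward both falls and rises.

At each time, priority will go to changes unique to the barrier-forming compound, with the analog matching vehicle. Sorting by magnitude would reward irrelevant drug effects.

Every candidate will be integrated in raw medium electropherograms by mass and migration time, without intensity filtering. Accumulation there improves rank, and a missing peak never excludes.

Because this rationale is little tested and falls may reflect consumption, resistance measurements after dosing will determine hits.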